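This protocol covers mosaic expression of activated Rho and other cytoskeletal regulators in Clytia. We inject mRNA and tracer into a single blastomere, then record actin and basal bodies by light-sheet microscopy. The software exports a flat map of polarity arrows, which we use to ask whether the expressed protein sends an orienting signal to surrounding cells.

Reading the arrows alone could mistake an effect of tissue shape for specific signalling. Like poorly integrated grafts, Rho-induced protrusions can act as aboral poles.

1. Reconstruct the actin surface first, because flat maps conceal height.
2. Flag bulges, rosettes and rings of elongated cells before displaying arrows, so polarity cannot bias you.
3. Count flagged clones separately, because they may reorient distant cells mechanically, although strain remains unproven.
4. Compare only flat, unflagged clones with controls, on every side, because both radial artefacts and core polarity defects reverse aboral neighbours.
5. Discount negatives near Wnt3, which can mask reversal.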